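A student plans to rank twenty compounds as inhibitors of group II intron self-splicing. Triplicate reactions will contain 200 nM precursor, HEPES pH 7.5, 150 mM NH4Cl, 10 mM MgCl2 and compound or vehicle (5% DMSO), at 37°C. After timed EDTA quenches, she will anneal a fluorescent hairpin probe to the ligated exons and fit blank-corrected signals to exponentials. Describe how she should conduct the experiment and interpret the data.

Follow the RNA from the moment it meets the reaction mixture. It has to fold in 5% DMSO, which slightly weakens base pairing and could shift the splicing rate. However, every well contains the same solvent, so a modest shift is shared by compounds and vehicle. To spoil the ranking, DMSO would have to nearly abolish activity or substantially change the fold that the compounds bind. Both are unlikely at 5% with 10 mM magnesium, and one comparison with solvent-free buffer will show you the size of the effect.

The RNA can begin reacting once magnesium lets it fold, and it must stay stopped while waiting for the probe. Have her denature and cool it without magnesium, add compound, and start each reaction with magnesium on a fixed schedule. Quenching to about 20 mM with pH-adjusted EDTA leaves far too little free magnesium for splicing during the wait or annealing, while the ammonium chloride still supports hybridisation.

At detection, the compounds are still present and could fluoresce, quench or bind the probe. A constant change in brightness alters the fitted offset or amplitude without changing the rate constant, so this should matter only if the signal is badly suppressed or the curve never approaches a plateau. Synthetic junction standards containing each compound will reveal it.

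The plan is sound. She should test all twenty at one concentration, sampling from time zero through several vehicle half-lives, with probe in excess over product and a time-zero sample establishing precursor background. She can fit each series to F = F0 + A(1 − exp(−kt)) and rank by k relative to the DMSO vehicle, with the lowest ratio marking the strongest inhibitor. For very slow reactions, she should use calibrated initial slopes. Concentration series and a gel check on the best compounds will then establish potency and confirm reduced exon ligation.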